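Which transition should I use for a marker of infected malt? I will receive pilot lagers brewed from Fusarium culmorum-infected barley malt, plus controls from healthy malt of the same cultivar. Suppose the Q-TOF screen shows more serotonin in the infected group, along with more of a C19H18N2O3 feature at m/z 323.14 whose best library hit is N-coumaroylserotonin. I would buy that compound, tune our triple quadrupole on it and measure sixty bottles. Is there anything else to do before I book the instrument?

Yes, check the beer peak against the standard before you tune. In small-scale lager from heavily inoculated barley, this feature is not N-coumaroylserotonin, despite the matching formula and similar spectrum. It has a different retention time, and its acyl fragment is m/z 131.05 where the standard's is 147.04. A method using 323.1 → 147.04 could look excellent on your calibrants and miss the marker in every bottle.

Record LC-MS/MS of 323.14 in a beer extract, then in the same extract spiked with the standard. Compare retention and look at the acyl ion itself, since an overall library score can hide the difference.

If the native peak matches in both retention and diagnostic fragments, tune on the standard as planned. If it elutes apart from the spike and gives 131.05, it is another compound, likely a cinnamoyl amide with the extra oxygen on its amine half. Report it as a putative oxygenated cinnamoyl-serotonin derivative.

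For that peak, try 323.1 → 131.05 first. Its sensitivity and selectivity still need checking, so run it on infected-malt and control beers, and book the full series once it performs there.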